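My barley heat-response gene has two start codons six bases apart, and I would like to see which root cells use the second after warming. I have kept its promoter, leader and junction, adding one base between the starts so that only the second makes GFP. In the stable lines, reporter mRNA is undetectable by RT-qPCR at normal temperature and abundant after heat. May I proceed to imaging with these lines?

Keeping the native junction and shifting the frame is the usual design, and its weakness is that ribosomes can scan past the first start. When a transcript is present at rest and start switching must keep it silent, that calls for a strong first context plus about 15 spacer nucleotides. Your transcript appears only after heating, so resting ribosomes have essentially nothing to scan. Go ahead with these lines, imaging heated and unheated roots beside nontransgenic controls. Strengthening the first start would distort the natural usage you want to observe.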